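A fast gel band can appear in an LC3B reaction containing no membranes at all. That band is supposed to show the protein joined to membrane lipid, but a soluble intermediate can run to the same spot. Counting the entire band makes an inactive mixture look productive.

On a pulsed-field gel, one band can conceal two bacterial plasmids. A large circle, opened with a nuclease, may migrate just as far as a linear plasmid of comparable length, and it takes sequencing and specific probes to distinguish them. Both examples show that one coordinate can't reveal how many substances are present.

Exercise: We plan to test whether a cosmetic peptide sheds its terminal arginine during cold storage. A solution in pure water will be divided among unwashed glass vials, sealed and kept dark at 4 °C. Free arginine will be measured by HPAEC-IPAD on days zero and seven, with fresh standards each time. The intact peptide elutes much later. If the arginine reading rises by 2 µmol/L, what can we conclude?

Solution: The product is recognised only by where it elutes, near the front of the run. Any other substance there would be added in and reported under its name. Free arginine corresponds to the lipid-linked protein, or to the visible plasmid, while material from the container is the unrecognised partner. If that material accumulates, a stable peptide will appear to break down.

The rise therefore doesn't establish degradation. That it accumulates is something we must learn about this system, since gels couldn't tell us. Unwashed glass gives a peak co-eluting with arginine, which limited evidence puts at about 0.6 µmol/L fresh and 2.5 after a refrigerated week. Don't argue that adsorption would make the observed rise a minimum, because the net bias is upward.

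Run the equivalent of the membrane-free reaction by storing peptide-free water in identical vials and injecting it on both days. A similar rise would implicate the glass. Repeat the test in polypropylene, with its own stored blanks, and consider degradation only if the increase exceeds theirs.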